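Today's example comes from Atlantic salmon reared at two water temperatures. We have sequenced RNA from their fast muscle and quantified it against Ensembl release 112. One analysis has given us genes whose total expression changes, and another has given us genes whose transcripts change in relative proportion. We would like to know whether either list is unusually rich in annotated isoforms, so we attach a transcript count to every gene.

An annotation can list only as many isoforms as its pipeline retains. In this salmon release, counts stop at ten. A technical limit is suspected, though unconfirmed, so you should hear "ten" as "at least ten". Average those values as if they were exact, and you risk shortchanging the very list that is richest in isoforms.

Begin by tabulating the unfiltered annotation to see the edge for yourselves. Label your last histogram bar "10, possibly more", and state what fraction of each list falls in it. Then, and this matters most, take those genes out of every group before computing means, including the background. Those means apply to genes with nine or fewer transcripts. Exclusion lowers them further and has not been shown to reduce bias. The genes still belong in your expression analyses.

Give each list a background that passed its filters, remembering that proportions cannot change without at least two isoforms. Finally, run a permutation Wilcoxon test within expression strata, first omitting the tens and then tying them at the top. If the answers disagree, say that your conclusion rests on uncertain counts.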